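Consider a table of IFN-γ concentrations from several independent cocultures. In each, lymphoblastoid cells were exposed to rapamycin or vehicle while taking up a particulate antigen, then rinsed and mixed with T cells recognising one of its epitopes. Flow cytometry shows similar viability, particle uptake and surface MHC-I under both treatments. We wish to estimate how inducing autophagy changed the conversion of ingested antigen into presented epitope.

Begin with what produces the signal. Below saturation, approximate the particle response as Y = k × U × P × G. Here k is a scale factor for that experiment, U is uptake, P is processing efficiency, and G is the coculture's general ability to turn displayed epitope into IFN-γ.

Dividing drug by vehicle within an experiment cancels k. Writing fold changes in lower case gives R(particles) = u × p × g.

Reading this ratio as p requires both u and g to equal one. The assumption about g is the dangerous one. Rapamycin can suppress responses generally despite inducing autophagy and being washed out, while viability, uptake and MHC-I appear normal. Plan, therefore, for R below one, which could occur even if processing improved.

To measure g, use minimal peptide, which bypasses uptake and processing. Repeat the experiments with both antigens at every dose and with vehicle, in each line. Titrate them to similar, subsaturating responses, because excess peptide can conceal suppression. Assuming g scales both arms equally, R(peptide) = g.

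Taking logarithms and subtracting gives:

D = ln R(particles) − ln R(peptide) = ln u + ln p.

Calculate D per experiment and test its mean against zero. Two lowered ratios with D near zero suggest general suppression. Because u remains in the equation, a nonzero D points to processing only insofar as labelled-particle uptake cannot account for it.

The mean of n experiments has standard error s/√n, where s is their standard deviation. Detecting a log effect d with 80% power at two-sided α = 0.05 requires d ≈ 2.8s/√n. Rearranging, with a small-sample allowance, gives n ≈ 8(s/d)² + 2. Use ln R for the net change and D for processing.

Evidence for the decrease is narrow, so pilot it. Its cause is unsettled. Check carryover by transferring supernatant from washed, treated cells to T cells with untreated, peptide-loaded presenters. Finally, confirm with another perturbation before crediting autophagy.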